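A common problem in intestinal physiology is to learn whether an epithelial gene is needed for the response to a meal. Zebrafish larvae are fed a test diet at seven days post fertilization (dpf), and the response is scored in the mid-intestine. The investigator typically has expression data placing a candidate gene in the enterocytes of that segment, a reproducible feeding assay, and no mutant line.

A quick experiment with morpholino-injected eggs could wrongly clear the candidate, because the oligo has largely worn off by feeding time. Late delivery, however, requires neither gavage nor a carrier. Specialized mid-intestinal enterocytes take in luminal fluid by pinocytosis, and although one might expect endosomes to trap the oligo, enough reaches its RNA target to be useful.

Immerse 6 dpf larvae in ordinary morpholino at 20 µM in fish water. Feed them 24 hours later, keeping the oligo present throughout the challenge. Allow about 48 hours of exposure for stable proteins, and give siblings a matched control oligo.

Knockdown is partial and should be expected only in the pinocytic segment. Measure it there, since surrounding tissue dilutes the change, using quantitative RT-PCR for splice blockers or a protein assay for translation blockers. Confirm any phenotype with an independent oligo and a concentration series.

Evidence for the method covers few targets, so each new gene needs these checks. Where complete or gut-wide loss is required, use genetic methods.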